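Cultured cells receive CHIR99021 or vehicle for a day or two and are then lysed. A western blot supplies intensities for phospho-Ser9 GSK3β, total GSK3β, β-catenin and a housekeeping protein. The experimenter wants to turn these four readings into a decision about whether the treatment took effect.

Each signal reflects abundance multiplied by loading, so abundance relative to vehicle is (target/housekeeping) treated ÷ (target/housekeeping) vehicle. The phospho/total ratio therefore changes by the phospho fold change divided by the total fold change. CHIR99021 can reduce GSK3β protein as well as inhibit it, shrinking that denominator. Halving it would double the ratio with phosphoprotein unchanged. Consequently, report both components and never require matching totals. Decide on β-catenin rising beyond vehicle variation with comparable loading. No typical decrease is established, so measure yours in pilot batches.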